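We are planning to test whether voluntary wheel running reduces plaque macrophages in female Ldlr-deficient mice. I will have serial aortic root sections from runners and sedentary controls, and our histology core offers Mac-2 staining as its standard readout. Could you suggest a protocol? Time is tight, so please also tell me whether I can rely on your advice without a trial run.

The standard readout equates Mac-2 area with macrophage content, but Mac-2 misses many CD68-positive plaque cells. The missed share grows with lesion stage and falls with pravastatin in mice. If running also shifts it, your comparison could mislead.

Stain three to five sections per animal for CD68, Mac-2 and nuclei, alongside matched IgG controls. Count whole plaque cross sections. Compare CD68 content between groups, and separately compare double-positive cells divided by CD68-positive cells. Check CD68 against smooth muscle actin too. Smooth muscle cells can gain CD68 and lose actin, so even without overlap you have no guaranteed macrophage total.

You can adopt that counting and reporting scheme without a pilot, given working antibodies. You cannot assume the size of the mismatch. In mice it is established in brachiocephalic plaques of fat-fed Apoe-deficient males, and your site, strain and sex all differ. Mac-2 could substitute only if your sections showed a high, similar fraction in both groups and few Mac-2-positive cells lacking CD68. Order the co-stain for the main experiment, which supplies that check.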